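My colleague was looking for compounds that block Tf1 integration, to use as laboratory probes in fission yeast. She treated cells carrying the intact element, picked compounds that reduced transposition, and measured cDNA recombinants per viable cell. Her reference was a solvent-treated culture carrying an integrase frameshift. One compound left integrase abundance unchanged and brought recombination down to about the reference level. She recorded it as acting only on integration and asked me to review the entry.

Her treated cells contain integrase, while her reference lacks it. The protein promotes recombination without catalysis, so blocking integration alone should leave about two-thirds of normal recombination, whereas a frameshift leaves under half. Her compound is roughly a third short, and the label is unsupported. She should assay several active-site mutants in solvent, confirm that they make normal protein but cannot integrate, and divide the treated frequency by their mean. A ratio clearly below 1 suggests trouble at an earlier step or in recombination, though integration could also be affected.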